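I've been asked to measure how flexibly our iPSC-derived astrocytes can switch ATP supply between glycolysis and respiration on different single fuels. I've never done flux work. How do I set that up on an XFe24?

I'd measure oxygen consumption and acidification on each fuel, block each pathway in turn, and convert both signals to ATP rates.

1. Pilot 20,000, 40,000 and 60,000 cells per well on your usual coating, leaving four cell-free blanks. Allow two to three days to form an even monolayer.
2. Hydrate the cartridge overnight at 37 °C without CO2.
3. Wash twice into serum-free XF DMEM, pH 7.4, finishing at 500 µL. Supply 10 mM glucose, 5 mM lactate, 2 mM glutamine or no fuel, with five wells each. Incubate for 45–60 minutes without CO2.
4. Take three readings per stage, each with 3 minutes mixing, 2 waiting and 3 measuring.
5. After baseline, inject oligomycin (1.5 µM final), rotenone/antimycin A (0.5 µM each), then monensin (about 20 µM) for maximum glycolysis. Load 10× stocks at 56, 62 and 69 µL.
6. On a sister plate, test the reverse switch with 50 mM 2-deoxyglucose, then oligomycin, then rotenone/antimycin.
7. Normalize to cell counts and repeat across three differentiations.

Measure each medium's buffer factor, then use Agilent's ATP rate calculations, which correct for respiratory CO2 but are approximate without glucose. Flexibility is how much of the lost ATP supply the other pathway replaces.

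Only glucose will sustain glycolysis here, though astrocyte glycogen can briefly mimic it, hence the no-fuel control. After the inhibitors and monensin, background acid may also read as glycolysis, making sugar-free cells look more flexible than they are. Check for this floor in your glutamine and no-fuel wells. It may differ with glucose present, so calculate capacity and flexibility with and without subtracting it, and trust conclusions that hold both ways.

For an easier first run, use Agilent's Real-Time ATP Rate kit in complete assay medium.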